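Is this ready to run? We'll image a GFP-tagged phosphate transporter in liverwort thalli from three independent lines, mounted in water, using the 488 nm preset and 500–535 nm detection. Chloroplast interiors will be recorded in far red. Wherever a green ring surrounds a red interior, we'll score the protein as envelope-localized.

Not yet. Your score assumes that one channel in pigmented tissue reports one substance, but native compounds at overlapping wavelengths count too. Spores nearly devoid of dipicolinic acid can seem well stocked, because something else absorbs at its ultraviolet wavelength.

Your chloroplasts could similarly supply false positives in all three lines. In flowering plant cells, their autofluorescence can form a green ring, so neither the shape nor the red interior clears it. For liverwort, that's a suspicion to test.

Image untransformed thalli identically. Then compare the ring's lifetime with chloroplast interiors and a known GFP reference in liverwort, expecting about 2–3 ns for GFP. Spectral unmixing with both references is an alternative. Score only rings shown to be GFP as envelope candidates.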